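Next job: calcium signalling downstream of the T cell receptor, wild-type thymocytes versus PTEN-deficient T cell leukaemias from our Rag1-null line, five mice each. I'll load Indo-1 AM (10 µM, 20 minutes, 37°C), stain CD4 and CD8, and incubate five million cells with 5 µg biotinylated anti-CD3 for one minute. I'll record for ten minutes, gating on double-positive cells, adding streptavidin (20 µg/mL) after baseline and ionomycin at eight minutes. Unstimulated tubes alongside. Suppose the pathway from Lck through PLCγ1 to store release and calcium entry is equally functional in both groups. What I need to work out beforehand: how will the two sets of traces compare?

An equally functional pathway gives equal traces only if both groups receive an equal stimulus, and here the stimulus depends on surface CD3. Without Rag1, cells cannot rearrange their T cell receptor genes, so they make neither an αβ receptor nor a pre-TCR. CD3 chains are still produced, but without receptor partners they are largely retained inside the cell. Unless the line also carries a rearranged receptor transgene, and none is mentioned, the leukaemias will offer the antibody very little to bind.

The double-positive gate does not correct this. PTEN loss can let Rag-deficient thymocytes bypass β-selection and express CD4 and CD8 without a receptor, whereas most wild-type double-positive cells carry low to intermediate amounts of it. Traces of CD3 can reach the surface of Rag-deficient cells, but they are very unlikely to support a comparable acute calcium response. The mismatch is therefore large, and more antibody or streptavidin cannot make it up. The planned controls would also miss it, since unstimulated tubes report only the baseline and ionomycin bypasses the receptor.

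The wild-type cells should show a clear, if moderate, rise in Indo-1 ratio within roughly a minute or two of streptavidin, followed by a gradual decline. The leukaemic cells should stay flat or nearly so, resembling their unstimulated tubes, and both groups should rise strongly with ionomycin. This will look like a signalling defect caused by PTEN loss or transformation even though the downstream pathway is intact. Before the run, surface CD3ε and TCRβ should be stained on separate, unpermeabilised aliquots. A meaningful comparison needs receptor-positive leukaemias, from either a Rag-sufficient or a TCR-transgenic line, with controls matched for background and surface CD3. In the existing tumours, thapsigargin in calcium-free medium followed by calcium add-back can test stores and entry, although it says nothing about Lck or PLCγ1.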